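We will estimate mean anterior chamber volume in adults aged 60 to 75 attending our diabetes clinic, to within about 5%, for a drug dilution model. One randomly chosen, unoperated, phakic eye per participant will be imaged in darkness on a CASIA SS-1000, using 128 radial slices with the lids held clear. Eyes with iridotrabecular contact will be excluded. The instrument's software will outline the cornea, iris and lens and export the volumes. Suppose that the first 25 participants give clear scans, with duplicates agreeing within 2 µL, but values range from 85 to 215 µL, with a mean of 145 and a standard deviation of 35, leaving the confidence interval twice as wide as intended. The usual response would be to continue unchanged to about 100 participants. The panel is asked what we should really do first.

A range of 85 to 215 µL looks wide, so I want to know whether it reflects the eyes or the measurement. Duplicates agree within 2 µL against a standard deviation of 35, so random scan error contributes almost nothing. Repeatability would not expose a consistent outlining error, though, and I should consider whether these eyes are unlike those the software was built for.

It expects a cornea, an iris and a natural lens in their usual positions. Implants and surgical changes are excluded, as is iridotrabecular contact, which makes the angle hard to trace. The lids are clear, the scans are good, and 128 slices sample the chamber densely. Darkness standardises the pupil. Diabetes can thicken the lens and reduce dark dilation, but these are real features of the population I want to describe, and neither hides the boundaries. I find no particular reason to suspect the segmentation.

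Is the spread itself suspicious? Chamber depth and width vary considerably with eye size, sex and lens thickness, and a mean of 145 µL with this scatter is plausible for older phakic eyes. The extremes lie 1.7 standard deviations below and 2 above the mean, about what I would expect among 25 people. Nothing there suggests outliers or a second population. One eye per person keeps the observations independent. Excluding contact probably removes some small chambers, but that is a deliberate definition of the population and does not explain the wide interval.

That leaves sample size. The standard error is now 7 µL, giving a 95% interval of about 14 µL either side, or 10%. With 100 participants and similar scatter, it becomes about 7 µL either side, or 4.8%, which meets the aim. More scans per eye would buy almost nothing.

I am confident this is ordinary variation between people and that nothing needs doing first. I would continue unchanged to about 100 participants.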